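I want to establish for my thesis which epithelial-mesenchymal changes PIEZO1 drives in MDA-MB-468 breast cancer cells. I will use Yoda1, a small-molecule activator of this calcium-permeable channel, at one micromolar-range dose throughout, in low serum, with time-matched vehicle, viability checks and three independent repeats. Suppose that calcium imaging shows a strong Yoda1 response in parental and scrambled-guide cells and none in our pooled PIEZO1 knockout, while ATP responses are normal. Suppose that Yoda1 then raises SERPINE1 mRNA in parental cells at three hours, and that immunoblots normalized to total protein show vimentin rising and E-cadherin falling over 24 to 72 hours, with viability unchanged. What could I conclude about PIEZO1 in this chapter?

Your calcium experiment would make a good case that the acute Yoda1 response needs PIEZO1. The scrambled guide accounts for the editing procedure, and normal ATP responses show that the knockout cells can still produce a calcium signal. A pool may contain some unedited cells, but with no detectable response they are too few to undermine that result.

For the later changes, low serum and increasing cell density could both move epithelial-mesenchymal markers, but your time-matched vehicle shares the medium, solvent and culture time. Unchanged viability argues against selective killing, and total-protein normalization avoids relying on a housekeeping protein that might itself shift. So the changes can reasonably be attributed to Yoda1.

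Getting from Yoda1 to PIEZO1 is harder. Treated cells differ from vehicle cells both in having the channel activated and in containing a hydrophobic compound at micromolar concentration for up to three days. Your knockout separates those two only for calcium, over minutes. An action on a kinase or stress pathway could be invisible to that imaging and still alter transcription, though labs report mixed results on whether any of Yoda1's slow effects survive PIEZO1 loss. SERPINE1 responds to many stresses, so its early rise doesn't identify the route, and vimentin and E-cadherin lie further downstream still. Since all three were measured only in parental cells, you would see the same results whether PIEZO1 drove every change or none. Repeating one dose three times cannot distinguish these possibilities, and the answer could differ between markers.

As it stands, you could conclude that PIEZO1 mediates the Yoda1 calcium response and that Yoda1 induces EMT-like marker changes, but not that PIEZO1 drives them. I am sure of that gap, although I can't tell whether an off-target effect is actually present. To close it, run Yoda1 and vehicle on knockout and scrambled-guide cells side by side, measuring all three markers at the same dose and times. Your chapter can then credit PIEZO1 with whichever responses persist in the scrambled cells and disappear or clearly shrink in the knockout.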